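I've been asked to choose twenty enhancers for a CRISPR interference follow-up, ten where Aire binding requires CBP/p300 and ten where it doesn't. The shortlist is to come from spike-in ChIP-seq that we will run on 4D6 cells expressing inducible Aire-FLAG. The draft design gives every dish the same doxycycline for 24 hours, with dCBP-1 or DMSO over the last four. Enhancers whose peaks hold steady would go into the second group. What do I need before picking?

Each peak arises from how much Aire the cells make and how well it binds, and spike-ins cannot separate those. In 4D6 cells, day-long CBP/p300 degradation slightly raises inducible Gal4DBD-CTT, an Aire-tail fusion, and our short pulse may raise Aire. A surplus might keep a dependent peak steady, though that's unproven, so I can't yet define my second group.

I'll first run triplicate quantitative immunoblots of whole-cell and nuclear Aire on our exact schedule. Matching levels mean keeping equal doses. Otherwise, I'll titrate the degrader arm's doxycycline to match, and shortlist only from matched samples.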